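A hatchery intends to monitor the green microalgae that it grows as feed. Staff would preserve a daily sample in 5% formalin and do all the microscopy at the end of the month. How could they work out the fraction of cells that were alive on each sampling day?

A total combines living and dead cells. If dye marks only the previously dead, unstained/(unstained + blue) recovers the live fraction. Trypan blue does this for coral symbionts in 10% formalin, but here that step is an assumption.

Split healthy algae, killed algae, a 50:50 mixture and a fresh sample. Stain half of each immediately and half after the month in fixative, using 0.16% dye for five minutes. Adopt dye scoring if controls separate and halves agree. Otherwise, measure viability fresh and use preserved samples only for total or intact counts.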